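A yeast geneticist would naturally assume that holding cells in meiosis simply provides more nuclei to score. But I've been reading that some mutants short of DNA breaks rebuild their chromosome-pairing structure during prolonged arrest, probably by accumulating more breaks. The wait changes the very defect being measured.

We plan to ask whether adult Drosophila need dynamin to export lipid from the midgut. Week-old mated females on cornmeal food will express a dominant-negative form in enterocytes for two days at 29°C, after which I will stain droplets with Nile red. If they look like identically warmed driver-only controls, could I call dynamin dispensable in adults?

I would be inferring an immediate consequence from a much later state. Given time, secondary changes can cancel the first one. My two days match the arrest, and normal-looking guts would match the restored pairing, so I might dismiss a real requirement. Unlike the yeast, though, the gut could look normal because a second function had failed.

That may be what happens in larvae. Their droplets pile up within three to six hours of dynamin inhibition and are strongly reduced by 24, possibly through loss of uptake. For adults this is only a suspicion, but it prevents the conclusion. I'll stain at 0, 3, 6, 9, 12 and 24 hours with matched controls. Transient retention should appear as an early rise and fall, and I'll harvest where loading is first strong, provisionally at six hours.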